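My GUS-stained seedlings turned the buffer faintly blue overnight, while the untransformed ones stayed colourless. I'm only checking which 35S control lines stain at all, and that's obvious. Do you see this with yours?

Yes, faintly blue buffer is common with strong 35S lines stained overnight. Some of the soluble reaction intermediate, and some enzyme from damaged cells, leaks out and forms blue product in the solution. Your untransformed seedlings stayed colourless, so your yes-or-no scoring stands.

Just clear them in a few changes of 70% ethanol and record the positives. Keep each line in its own well, so that a strong one can't tint a negative neighbour. If you later want crisp tissue patterns, stain for one to four hours with about 2 mM each of potassium ferricyanide and ferrocyanide to limit diffusion.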